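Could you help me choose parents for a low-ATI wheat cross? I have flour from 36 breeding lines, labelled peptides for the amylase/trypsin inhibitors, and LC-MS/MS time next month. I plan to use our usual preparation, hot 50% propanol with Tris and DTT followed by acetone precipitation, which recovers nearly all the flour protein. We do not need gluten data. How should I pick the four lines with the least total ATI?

Extract with 50 mM ammonium bicarbonate, pH 7.8, before ranking anything. Treat 50 mg flour twice with 0.5 mL for 30 minutes at room temperature, then pool and dry the supernatants for digestion. Despite its excellent protein yield, your usual preparation will probably recover less ATI, especially 0.19, 0.53 and the amylase/subtilisin inhibitor WASI, without gaining CM types. Lines rich in the missed inhibitors could therefore pass as good parents. Findings differ between laboratories, so first compare both preparations on replicates of several lines, inhibitor by inhibitor.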